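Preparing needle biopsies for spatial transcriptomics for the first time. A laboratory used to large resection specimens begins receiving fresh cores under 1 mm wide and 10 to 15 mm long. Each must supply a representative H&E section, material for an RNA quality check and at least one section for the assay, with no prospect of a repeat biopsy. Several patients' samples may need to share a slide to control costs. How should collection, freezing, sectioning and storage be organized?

I'd freeze each core separately and take everything from one cutting session, rehearsing first on cores from spare resection tissue.

- Collect onto a saline-dampened, nonstick pad. Within about 15 minutes, lay the core flat in chilled OCT and freeze in dry ice-cooled isopentane.
- Align carefully and barely trim. At 10 µm, cut the H&E, adjacent assay and spare sections, then 10 to 20 for low-input RNA extraction, aiming for RIN 7 or above.
- Share slides by placing sections individually without overlapping their OCT, mapping positions and changing blades between patients. Cores may need halving before embedding to fit 6.5 mm capture areas.
- Store slides and OCT-resealed blocks airtight at −80 °C, and run the assay only after checks pass.

If rehearsal cores section tilted, try freezing fresh ones onto OCT already cut flat on the chuck, preserving head angle and chuck rotation, and confirm RNA quality holds.

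For marginal RNA, choose a probe-based assay, which tolerates degradation better.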